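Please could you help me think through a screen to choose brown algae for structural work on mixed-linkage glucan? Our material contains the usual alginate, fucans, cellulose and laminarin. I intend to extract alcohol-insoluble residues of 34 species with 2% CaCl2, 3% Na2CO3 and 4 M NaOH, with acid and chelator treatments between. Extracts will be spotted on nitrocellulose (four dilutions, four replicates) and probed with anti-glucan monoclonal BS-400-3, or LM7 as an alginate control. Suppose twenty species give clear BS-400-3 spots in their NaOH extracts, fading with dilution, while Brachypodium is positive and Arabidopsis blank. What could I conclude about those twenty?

BS-400-3 was developed against cereal mixed-linkage glucan, so its use on algae assumes that no unfamiliar polymer mimics the epitope. Laminarin is the obvious candidate because it contains β-1,3 linkages. However, the antibody recognises these in the context of β-1,4-linked glucose, which laminarin lacks. Laminarin is also small, retained poorly on nitrocellulose and largely removed by the earlier aqueous extractions. Clear NaOH spots would require substantial carryover together with strong cross-reactivity, which is unlikely. Cellulose remains mostly insoluble, and the blank Arabidopsis argues against its recognition.

The method also assumes little nonspecific binding, whereas brown algae contain sticky sulfated fucans and phenolics that neither plant control represents. Such background would also fade with dilution. However, much of this material is removed before the NaOH step, so signal concentrated in that fraction fits a tightly held wall glucan better.

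The twenty species can reasonably be taken to contain an alkali-extractable, mixed-linkage glucan epitope, most probably the polymer itself, and are sound candidates for structural work. Spot intensity gives only a rough ranking, and negative species are not proven to lack it. The strongest candidates should go forward to lichenase digestion, where loss of antibody binding and release of diagnostic oligosaccharides would confirm the assignment.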